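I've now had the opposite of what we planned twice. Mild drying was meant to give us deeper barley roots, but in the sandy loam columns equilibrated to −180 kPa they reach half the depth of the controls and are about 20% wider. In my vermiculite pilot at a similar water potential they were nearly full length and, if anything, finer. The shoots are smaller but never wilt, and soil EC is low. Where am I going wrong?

Your roots are most likely hitting hard soil. Sandy loam strengthens sharply as it dries, while vermiculite stays easy to penetrate. Impedance gives short, thick roots and can stunt shoots without wilting, whereas water deficit alone tends to give thinner roots.

To check, compare penetrometer resistance in spare wet and dry columns. Around 2 MPa can halve elongation, and even 1 MPa can restrict growth. Then pack columns at about 1.2 g/cm³ and at your current density, each at both water potentials, and grow seedlings for a week. Recovery in loose, dry soil would confirm it. Even loose soil can harden on drying, so measure its resistance before ruling impedance out.

Uniform drying also offers no deeper water to reach. Next time, pack loosely, start moist and let the top dry over a wet subsoil. If it still sets hard, mix in vermiculite. Expect a greater share of roots at depth, though not necessarily greater maximum depth.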